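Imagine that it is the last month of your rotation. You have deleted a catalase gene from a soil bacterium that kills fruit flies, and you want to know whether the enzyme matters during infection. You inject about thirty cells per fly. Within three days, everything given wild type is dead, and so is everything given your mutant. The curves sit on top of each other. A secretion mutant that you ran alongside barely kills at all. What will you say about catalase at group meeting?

You can say that you detected no difference at that dose. To say more, you need some flies to survive wild type.

I know thirty cells sounds like nothing. But ask the flies, who all died. A somewhat weakened bacterium can probably still overrun them, and yet at a third of that dose it may kill later and less often. What about your secretion mutant? It tells you that you can see a huge defect. You still don't know whether you could see a small one.

So go back and dilute wild type threefold, and again if necessary, until only about one fly in ten or twenty survives. That is your key dose. Keep a second dose three times higher. For a bug like this, try ten and thirty CFU first, but those numbers rest on slim evidence, so trust your own dilution series. Put more than fifty flies in every group, run all strains together, and count for about four days, because the deaths will shift later.

Isn't ten cells noisy? Yes, and you can live with it. Poisson variation is one over the square root of the mean, here 32 percent. The share of flies getting nothing is e to the minus mean, under 0.01 percent. At three cells it becomes five percent, and your survivors might never have been infected.

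Do plate what you inject, because shortchanging the mutant will fake a phenotype. Then run a log-rank test against that day's wild type at each dose, and show me when the flies died and how many lived. If catalase matters at both doses, think larger role. If it matters only at the lower, think smaller role. Repeat from separate cultures, and ideally put the gene back.

Don't expect dilution to help if plenty of flies already survive wild type. And remember that your needle bypassed the gut, so you haven't tested oral infection.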